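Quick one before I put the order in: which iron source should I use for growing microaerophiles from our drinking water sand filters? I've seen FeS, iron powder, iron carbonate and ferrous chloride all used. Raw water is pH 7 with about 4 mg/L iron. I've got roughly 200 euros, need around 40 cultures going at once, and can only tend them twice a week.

I'd use homemade FeS in agarose gradient tubes. It suits pH 7 and releases iron for weeks, so 40 cultures are manageable on two visits a week. Order ferrous sulfate heptahydrate and sodium sulfide nonahydrate, 250 g each, plus 10 g low-melt agarose. That should roughly fit your budget if you have tubes and medium ingredients. Commercial FeS lumps are too unreactive.

Mix the salts in equimolar amounts in warm water in a fume hood, away from acids. Wash the precipitate until near neutral and store it in full, sealed bottles. Each tube takes a 1 mL plug of half slurry and half medium in 1% agarose, under 5 mL modified Wolfe's medium with vitamins, trace minerals, bicarbonate and 0.15% agarose at pH 6.5 to 7. Leave an air headspace and transfer every two to three weeks. FeS batches vary, so test yours in a few tubes against uninoculated controls first.

Iron powder is the better buy if you have no fume hood or want liquid cultures, although it produces hydrogen that can feed other organisms. Iron carbonate is useful if sulfur oxidizers take over, but needs preparing and storing without oxygen. I'd skip ferrous chloride, since liquid cultures at pH 7 need feeding about daily.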